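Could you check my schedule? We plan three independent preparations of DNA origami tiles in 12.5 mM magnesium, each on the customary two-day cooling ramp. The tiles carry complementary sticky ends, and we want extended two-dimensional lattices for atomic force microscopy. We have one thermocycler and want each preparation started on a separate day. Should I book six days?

A treatment that long makes me ask whether it passes the point of benefit. Too much lysine hydrochloride, for example, slows colour formation when quenching glutaraldehyde, probably owing to salt. Origami itself can fold in 1–4 hours, after which warmth appears chiefly to join structures together. People who want monomers should therefore locate the folding window by light scattering and then cool promptly.

That penalty depends on joining being unwanted, and your product is a lattice. Its assembly continues after the tiles have folded. Slow cooling through the range where sticky ends bind reversibly is the standard way to let misplaced tiles detach and ordered arrays grow, so those later hours are doing useful work. Keep the two-day ramp, book six days for three consecutive runs, and image each preparation as it finishes.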